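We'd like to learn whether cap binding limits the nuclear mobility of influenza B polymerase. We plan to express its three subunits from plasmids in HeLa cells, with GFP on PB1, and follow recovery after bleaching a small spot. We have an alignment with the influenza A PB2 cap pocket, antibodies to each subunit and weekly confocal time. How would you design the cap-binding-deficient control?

You will be assigning a protein's behaviour in cells to one ligand by altering its binding site. Residues in such sites can also support other contacts, so a mutation may release two attachments and make one seem all-important. The scaffold protein TKS5 leaves endosomes when its lipid pocket carries a standard double mutation, but mainly because one substitution breaks its association with a membrane protein.

Your cap is the counterpart of that lipid, and any slow nuclear partner could be the second attachment. Losing it would hasten recovery and exaggerate the cap's role.

In influenza A, PB2 F363A assembles into trimers but largely loses RNA polymerase II (Pol II), which probably helps explain its roughly fourfold faster movement. F404A retains Pol II and moves normally. For influenza B in HeLa cells, this is only grounds for suspicion, and an alignment can't settle it.

Make two independent single substitutions. Pull down each complex through PB1 and blot for the other subunits and endogenous serine-5-phosphorylated Pol II, looking for wild-type amounts per complex. Also measure cap binding directly and cap-dependent transcription by reporter, since even F404A is defective in some labs and active in others. Take forward mutants that lose both cap activities and keep Pol II. If their mobilities disagree, suspect a further defect in the one that changed.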